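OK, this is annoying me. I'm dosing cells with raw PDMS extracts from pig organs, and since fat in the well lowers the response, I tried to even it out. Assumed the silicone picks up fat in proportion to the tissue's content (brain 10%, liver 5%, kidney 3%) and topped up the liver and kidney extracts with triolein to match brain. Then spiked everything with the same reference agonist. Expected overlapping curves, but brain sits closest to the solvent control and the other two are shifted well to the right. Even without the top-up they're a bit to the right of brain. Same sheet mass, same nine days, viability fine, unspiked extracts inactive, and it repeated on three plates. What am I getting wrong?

The faulty step is almost certainly assuming that silicone picks up fat in proportion to total lipid. Uptake differs between organs but doesn't track their lipid content, and brain can give only about half as much as the much leaner kidney. The likely but unproven reason is that brain is mostly membrane lipid, which may enter PDMS less readily than the storage fat in liver and kidney. So your brain extract was probably the leanest to begin with, and you added triolein to the two that already had more. That fat holds the agonist away from the cells, which explains both the small original shift and the larger one after topping up.

The size and even the order can vary with species and animal, so measure what actually came across. Weigh clean, dry sheets before and after exposure, or weigh dried extract aliquots on a microbalance, subtracting a silicone blank. Use replicates, since a 100 mg sheet may gain only a few tenths of a milligram. If the masses are too small, use an enzymatic triglyceride kit, and measure cholesterol too, since brain may contribute some. Alongside that, run agonist curves with triolein alone at zero and four or five levels spanning your estimated carryover and top-ups. If the extracts' EC50s fall on that trend at their measured fat loads, you have your answer.

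For the next run, top up to the fattiest measured extract, which probably means adding triolein to brain, and give the reference curve the same amount. Keep serum, solvent and fat per well constant across the dilutions. Matching costs sensitivity, so with shifts as small as your original ones, I'd rather leave the extracts alone and correct against a spiked curve for each organ.

If liver and kidney still sit further right than their fat predicts, suspect co-extracted antagonists, which would look inactive unspiked. Test an extract dilution series against the agonist at about its EC80, with fat held constant. Extra suppression beyond the triolein control points to antagonism.

If the fat proves too variable to correct for, remove it by freezing out or gel permeation, and check recovery with a spike. Avoid acid cleanup, which destroys many of the compounds you may want to detect.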